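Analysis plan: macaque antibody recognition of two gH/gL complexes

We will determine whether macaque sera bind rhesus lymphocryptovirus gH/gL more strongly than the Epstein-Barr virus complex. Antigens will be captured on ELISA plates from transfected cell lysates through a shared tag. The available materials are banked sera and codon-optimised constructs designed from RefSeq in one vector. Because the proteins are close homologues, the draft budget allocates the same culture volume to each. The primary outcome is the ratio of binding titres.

Before making antigen, we will align each gH with an independently sequenced genome's translation and several homologues, inspecting every disagreement. The rhesus RefSeq entry carries a suspected in-frame assembly error near residue 614 that eliminates a cysteine and severely lowers expression despite high identity. Scarce antigen could therefore masquerade as weak antibody binding. We will rebuild from the same-strain long-read sequence and compare both versions with EBV gH, each with gL, on unsaturated dilution blots normalised to total protein. Since correction may not equalise yields, measured expression will determine culture volumes and antigen input.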